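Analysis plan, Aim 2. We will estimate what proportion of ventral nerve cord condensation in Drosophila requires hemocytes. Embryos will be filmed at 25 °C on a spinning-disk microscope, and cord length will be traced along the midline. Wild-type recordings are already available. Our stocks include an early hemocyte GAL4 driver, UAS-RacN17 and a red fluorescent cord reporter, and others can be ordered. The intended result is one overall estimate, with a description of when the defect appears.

**Genotypes.** The primary comparison will be between embryos homozygous for a serpent allele that prevents hemocyte formation and their siblings, identified by a fluorescent balancer. The cord reporter must be independent of GAL4.

RacN17 embryos will not contribute to this estimate. Their hemocytes remain in the head and continue to deposit collagen IV there. The gut herniates, the cord deforms, and condensation fails more severely than it does without hemocytes. Using them would count this added injury as dependence.

**Verification.** Parallel collections will be stained for hemocytes at stages 13–14 and again during condensation. Counts will cover the entire embryo, since a bare cord is also compatible with cells stranded anteriorly. Where possible, we will confirm that collagen IV is reduced on the cord without building up in the head. Any persisting cells will be reported as partial depletion, which probably biases the estimate downward.

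**Morphology.** Gut herniation, cord kinks and apparent breaks will be scored from the first frame to the last. We will give their frequencies by genotype and analyze affected embryos separately.

**Measurement.** Tail position and cord length will be recorded every four minutes from stage 15. Genotypes will be compared at matched ages over the rapid tail-to-head phase, about three hours, and the slower symmetric phase, about nine hours.

**Outcome.** For each embryo, S = (initial length − final length)/initial length. Using group means, we will report 1 − S(depleted)/S(control) overall and for each phase.

**Interpretation.** The estimate will cover all hemocyte functions, including corpse clearance, and will not be attributed to collagen alone. Evidence for the extra harm from trapping is limited and supplies no correction factor. We will check its direction in our own stocks by filming RacN17 embryos alongside the mutants as a separately reported group.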